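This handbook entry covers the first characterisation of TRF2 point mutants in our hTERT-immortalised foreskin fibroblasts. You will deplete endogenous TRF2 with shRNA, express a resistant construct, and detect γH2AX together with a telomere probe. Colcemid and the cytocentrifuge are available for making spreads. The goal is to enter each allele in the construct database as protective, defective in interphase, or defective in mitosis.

Score untreated interphase nuclei for every new allele, and record its 2 h and 24 h metaphase counts as separate results.

1. Prepare the mutant, a wild-type rescue, depleted cells without rescue, and undepleted cells. Unrescued cells show that your staining detects damage, which makes a low count meaningful. Undepleted cells show the normal rise during long arrest, which overexpressed wild-type TRF2 suppresses.

2. Fix an untreated coverslip of each culture, and count γH2AX foci that coincide with telomeres in interphase nuclei. This step matters most. Foci in 2 h spreads are customarily taken as inherited from interphase, because mitotic deprotection normally appears to require about four hours of arrest. Yet in one TRF2-depleted human fibroblast line, introduced S62A and S62D protect interphase telomeres while allowing metaphase foci at 2 h. Spreads alone would put both in the wrong category.

3. Treat parallel cultures with 100 ng/mL colcemid for 2 h and 24 h, prepare spreads, and count telomeric foci. These reveal real loss of protection at metaphase, although they cannot date its onset.

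4. Compare mutant with wild-type rescue in nuclei, and then again in 2 h spreads. Keep each comparison within its assay, because the two preparations resolve telomeres differently.

5. Interpret the comparisons together. An excess in nuclei supports an interphase defect. An excess confined to spreads means the 2 h count cannot represent interphase for that allele. For Ser62 mutants, a shorter lag before deprotection is the likely explanation, though exposure in late G2 or at every mitotic entry is also possible.

6. Enter all three counts in the database. Giving only 24 h minus 2 h throws away any mitotic damage already present in the early sample. Tick "defective in interphase" only when the nuclei show it.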